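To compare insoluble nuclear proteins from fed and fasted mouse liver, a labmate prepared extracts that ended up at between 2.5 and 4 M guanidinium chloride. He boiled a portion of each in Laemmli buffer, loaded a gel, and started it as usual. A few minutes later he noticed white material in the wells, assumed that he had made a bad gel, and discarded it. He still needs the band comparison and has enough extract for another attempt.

He probably gave up too soon. The white material is expected when guanidinium meets dodecyl sulfate, and it does not show that the protein is lost. These extracts can give Coomassie-stainable bands without desalting, but his routine left the salt unequal and included no step to clear the wells.

He should adjust every extract to about 3 M. Per 100 µL, a 2.5 M extract needs 10 µL of 8 M stock, while a 4 M extract needs 33 µL of water. Allowing for those dilutions, he should boil matched protein amounts with 5× sample buffer at four to one and load immediately.

The gel should stay at 80 V until the deposit has appeared and the blue front has crossed into the stacking gel. Flushing before then may remove sample. With the power off, he should wash out each well and refill the gel compartment with new running buffer, then complete the run.

This approach has had little validation, so distant lanes of a standard mixture with and without guanidinium are worthwhile.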